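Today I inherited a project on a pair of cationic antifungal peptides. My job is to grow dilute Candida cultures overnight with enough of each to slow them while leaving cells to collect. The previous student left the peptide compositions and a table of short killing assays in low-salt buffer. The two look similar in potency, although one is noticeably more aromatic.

Similar numbers tempt me to scale both up together, but they say nothing about salt tolerance. If the aromatic peptide tolerates salt, my sparse inoculum and long incubation could make its buffer concentration enough to stop growth. Its partner might need about thirtyfold more. I may have to go down for one and up for the other.

I will check killing in phosphate-buffered saline first. Then I will run XTT assays on twofold dilutions, roughly 0.4 to 100 μM, copying my final medium, density and timing. Each culture gets a quarter to a half of whichever concentration removes 90% of the signal, adjusted for biomass.

Without that pilot, and at a few thousand cells per millilitre, my guesses would be 0.25 to 0.5 times the buffer value for a tolerant peptide and 8 to 15 times for a sensitive one. Little evidence backs those ranges, so I will include a dilution plate regardless. Before collecting, I need to see plenty of growth, less than in untreated wells, and mostly intact membranes.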